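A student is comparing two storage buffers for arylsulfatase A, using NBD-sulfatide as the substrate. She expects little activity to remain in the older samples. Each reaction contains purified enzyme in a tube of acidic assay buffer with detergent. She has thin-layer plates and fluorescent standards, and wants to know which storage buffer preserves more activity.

What would most people try first? They would add substrate directly, incubate, extract the whole reaction and quantify NBD-galactosylceramide on a plate.

When does measuring sulfatide breakdown need more care? Living cells take up this anionic lipid poorly from albumin and export its fluorescent products, which calls for FuGENE HD delivery and analysis of the chase medium.

Does that apply here? No, purified enzyme meets its substrate directly, and every product stays in the tube. She should proceed normally, comparing initial rates after subtracting an enzyme-free blank.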